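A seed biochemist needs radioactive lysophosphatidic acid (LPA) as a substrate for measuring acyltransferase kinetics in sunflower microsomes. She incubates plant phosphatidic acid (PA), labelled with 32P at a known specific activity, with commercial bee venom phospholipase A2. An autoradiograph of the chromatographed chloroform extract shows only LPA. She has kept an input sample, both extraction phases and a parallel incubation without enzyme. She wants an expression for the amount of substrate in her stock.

An autoradiograph of this extract records only molecules that both retain phosphorus and enter chloroform. To derive the yield, follow the label and the glycerol backbone separately.

1. Begin with N moles of PA carrying C counts. The specific activity is S = C/N. Refer all counts to one date and to whole sample volumes.

2. Complete phospholipase cleavage produces N moles each of LPA and fatty acid. Stopping here gives the tempting answer, N.

3. Bee venom preparations can also dephosphorylate LPA. If a fraction f reacts this way, fN moles each of monoacylglycerol and inorganic phosphate appear.

4. The monoacylglycerol stays in chloroform but has no label, while the phosphate carries fC counts into the water. The film therefore shows a single spot whether f is tiny or large.

5. Water also retains some intact LPA. Remove this by butanol re-extraction, then count the remaining phosphate, P. Treat the enzyme-free incubation identically to obtain the background, P0.

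6. Since P − P0 = fC, it follows that f = (P − P0)/C.

7. Provided all PA passed through LPA, the products are N(1 − f) moles of LPA, Nf of monoacylglycerol and N of fatty acid, before extraction losses.

8. Surviving LPA keeps its original specific activity. If the recovered LPA carries L counts, the stock contains L/S moles. Use this amount for the kinetics, because using N would overstate the substrate concentration.

No standard value can be substituted for f. The evidence for the side reaction is qualitative, and the contaminating phosphatase is inferred rather than isolated. Confirm the composition by TLC in hexane/diethyl ether/acetic acid (60:40:1), with primuline staining and monoacylglycerol, diacylglycerol and fatty acid standards. Diacylglycerol would suggest direct dephosphorylation of PA, undermining the assumption in step 7. If either glyceride appears, purify the LPA by preparative TLC and count it again.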